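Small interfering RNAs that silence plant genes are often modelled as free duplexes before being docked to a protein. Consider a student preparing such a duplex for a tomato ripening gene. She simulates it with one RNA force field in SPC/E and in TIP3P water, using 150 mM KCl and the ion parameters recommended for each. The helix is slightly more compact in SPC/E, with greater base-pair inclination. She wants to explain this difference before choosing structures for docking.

The words "recommended for each" reveal that the potassium changed along with the water. In a common parameter family, the SPC/E version of K⁺ makes more contacts with the major groove and phosphates, plausibly compacting the helix by screening backbone repulsion. Equal concentration therefore does not guarantee equal binding, and the ions are the likely main cause.

To separate the causes, simulate each water with each ion set, keeping box size and ion numbers fixed. The mismatched pairs serve only as controls. Average inclination without the two terminal pairs at each end, and estimate noise from replicates.

Within each water, subtract the inclination with TIP3P ions from that with SPC/E ions. The mean of these two differences is the ion effect, and the remainder of the original gap is the water effect. Differences that disagree beyond noise indicate an interaction.

Finally, count cations within the first minimum of their distance distribution to RNA, near 3.5 Å. Binding and inclination should both follow the ion set. The supporting evidence is narrow, so each new duplex needs this check.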